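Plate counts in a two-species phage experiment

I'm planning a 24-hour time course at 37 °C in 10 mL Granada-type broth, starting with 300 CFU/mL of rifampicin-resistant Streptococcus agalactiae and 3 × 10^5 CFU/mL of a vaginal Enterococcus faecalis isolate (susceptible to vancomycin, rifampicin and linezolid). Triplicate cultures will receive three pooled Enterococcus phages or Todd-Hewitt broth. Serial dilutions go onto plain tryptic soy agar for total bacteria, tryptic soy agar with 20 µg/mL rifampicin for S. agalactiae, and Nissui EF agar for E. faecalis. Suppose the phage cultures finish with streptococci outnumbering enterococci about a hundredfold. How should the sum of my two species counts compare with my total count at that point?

Both species grow on plain tryptic soy agar, so the selective counts should add up to the total if each medium recovers its own target efficiently. I first wonder whether enterococci could appear on the rifampicin plates. The isolate is susceptible, and resistant mutants typically occur at roughly one in ten million cells or fewer. With enterococci already in the minority, their contribution is negligible.

The reverse deserves more thought, because streptococci will be a hundred times more numerous. If 1% formed colonies counted as enterococci on EF agar, they would double that count while adding only 1% to the sum. Disturbing the sum noticeably would require tens of percent to grow and be misidentified. I think that unlikely on a medium that both selects for and differentiates enterococci, and plating the pure streptococcal strain once would check the smaller effect.

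Carried-over phage could also kill some enterococci during plating. Dilution reduces that, and even losing all of them would remove only about 1% of the colonies.

I therefore expect the sum to match the total within ordinary plating error. For example, 10^8 CFU/mL on rifampicin agar plus 10^6 on EF agar gives 1.01 × 10^8, indistinguishable from the streptococcal count alone. A plate with 100 colonies carries roughly 10% sampling error, so the sum may fall slightly above or below the total. That agreement supports the streptococcal count, but is too coarse to verify the small enterococcal contribution.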